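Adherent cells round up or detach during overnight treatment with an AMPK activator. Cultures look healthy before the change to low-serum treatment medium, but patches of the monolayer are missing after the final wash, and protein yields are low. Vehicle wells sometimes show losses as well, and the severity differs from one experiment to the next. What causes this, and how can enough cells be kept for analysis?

Most likely, low serum weakens attachment and washing strips the loosened cells, since vehicle wells suffer too. The activator probably adds stress. Photograph wells after the medium change and before and after washing to see when losses occur.

Coat plates with collagen or fibronectin, treat at a consistent 70 to 80% confluence, and add warm medium down the wall without letting wells dry. Wash once with PBS containing calcium and magnesium, then lyse in the well, using about 100 µL for six-well plates.

If cells round up before washing, compare your current serum with 2% and 5% across lower activator doses, keeping DMSO at or below 0.1% and checking phospho-ACC. Failing that, treat for two to six hours. Pellet any floaters and analyse them separately, because dying cells distort AMPK readouts.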